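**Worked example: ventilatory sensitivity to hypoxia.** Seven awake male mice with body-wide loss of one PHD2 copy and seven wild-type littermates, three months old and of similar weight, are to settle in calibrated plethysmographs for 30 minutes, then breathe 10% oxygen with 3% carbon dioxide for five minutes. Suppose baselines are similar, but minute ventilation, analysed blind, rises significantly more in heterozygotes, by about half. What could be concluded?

I first wonder what the carbon dioxide does besides offsetting the hypocapnia of hyperventilation. It stimulates breathing itself, so greater carbon dioxide sensitivity could contribute. But at 3%, during hypoxic hyperventilation, it largely replaces what is being blown off, and mice breathing harder should end up with less arterial carbon dioxide. I doubt it explains a response half again as large.

Next I ask whether the same inspired oxygen produces the same arterial stimulus. Poorer gas exchange could make the mutants more hypoxaemic, but it would need to be appreciable. Similar baseline breathing and weight give no hint of that, and losing one PHD2 copy gives me no particular reason to expect it. Blood gases could settle the point, but it is an unlikely explanation. Chamber stress also seems unpersuasive, given identical settling and similar baselines.

I would conclude that partial PHD2 loss enhances the ventilatory response to hypoxia, by about half under these carbon dioxide-supplemented conditions in adult male mice. That fits PHD2's role in restraining HIF signalling. Because the loss is body-wide and lifelong, I could not assign the effect specifically to the carotid body, or distinguish altered development from ongoing regulation.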